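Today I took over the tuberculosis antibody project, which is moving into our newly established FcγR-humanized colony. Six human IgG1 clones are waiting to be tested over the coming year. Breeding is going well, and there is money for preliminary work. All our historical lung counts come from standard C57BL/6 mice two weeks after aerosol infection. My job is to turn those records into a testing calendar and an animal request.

Those records describe a different mouse. Replacing the receptors can lower the two-week lung burden even though little specific antibody exists yet, with the difference fading by week four. If I copy the old calendar, all six clones might be judged against controls too low to reveal much.

That pattern is not widely replicated and could partly reflect the colony, so I should measure ours first. I will request 24 humanized and 24 wild-type mice, expose them together without treatment, and harvest eight per strain on days 14, 21 and 28. The first date on which humanized lungs are near wild-type levels and well clear of our detection limit becomes the endpoint.

Meanwhile, I am pencilling in day 21, with 50 μg of antibody intraperitoneally on the eve of infection and another 50 μg on day 10 to maintain exposure. This should end before anti-human IgG climbs in weeks four to five. Comparing harvest titers with baseline will matter more if the pilot pushes me to day 28.

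Final group sizes can wait for the humanized SD. I will use 16 × (SD/difference)², in log10 CFU, for 80% power.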